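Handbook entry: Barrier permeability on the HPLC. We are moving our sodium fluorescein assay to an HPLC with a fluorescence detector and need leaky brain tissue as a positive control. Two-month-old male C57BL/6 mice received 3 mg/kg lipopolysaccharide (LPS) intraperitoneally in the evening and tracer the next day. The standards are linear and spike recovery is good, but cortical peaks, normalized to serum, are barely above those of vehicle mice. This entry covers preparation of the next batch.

A single LPS injection may start killing mice before it produces dependable fluorescein leak. Moving to 5 mg/kg therefore risks deaths, whatever detector you use. Repeat a smaller dose instead.

1. Keep a 12-hour light/dark cycle, because constant darkness suppresses the response.
2. Use one lot of O55:B5 LPS at 0.5 mg/mL in PBS, thawed at most twice, to limit variation in potency.
3. **Inject 2 mg/kg intraperitoneally on two consecutive days, one hour after lights-off.** Work under red light and use day 1 weights. Repetition can give consistent leak with few or no deaths, although the reason is untested.
4. Monitor weight and humane endpoints, since the mice still become ill.
5. Give fluorescein 24 hours after the second dose. After 45 minutes, anesthetize, collect serum and perfuse to clear intravascular tracer.
6. Divide fluorescein per gram of tissue by fluorescein per microliter of serum to correct for circulating tracer.

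Results differ between laboratories, so first confirm survival and separation from time-matched vehicle controls in a small batch.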